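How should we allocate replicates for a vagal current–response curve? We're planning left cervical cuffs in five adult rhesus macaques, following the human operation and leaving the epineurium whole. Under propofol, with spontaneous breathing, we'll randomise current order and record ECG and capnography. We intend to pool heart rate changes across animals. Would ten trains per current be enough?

Best answer: Pooling assumes that the same operation delivers the same treatment to everyone. If anatomy varies so that a device reaches an additional, opposing pathway in some subjects, you're averaging different interventions. Repeats only measure each one more precisely.

Your animals may differ in just that way. The rhesus sympathetic trunk generally travels alongside the vagus and is sometimes merged with it, so an intact covering can hold both. Reports are scant, but including the trunk can turn a fall in heart rate into a rise. Since the expected fall is only about 4%, one such animal could flatten your pooled curve, and you'd conclude that stimulation does nothing.

Settle the placement before the replicate count. In every animal, follow the trunk under magnification along a 3 cm exposure and free it from the vagus. If they're fused, carefully open the common epineurium and separate them without cutting fascicles. Keep it outside all coils.

Then qualify each implant with 30-second biphasic trains, at 30 Hz and 100 µs per phase, starting at 0.2 mA. Look for breathing to slow reproducibly by more than 20%, typically at 0.8–1.2 mA, and don't chase bradycardia with extra current. Use those repeats to estimate how many trains you need, with respiration as the main curve and the animal as the replicate. Treat a faster heart as possible sympathetic capture, and reseat and retest before collecting data.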